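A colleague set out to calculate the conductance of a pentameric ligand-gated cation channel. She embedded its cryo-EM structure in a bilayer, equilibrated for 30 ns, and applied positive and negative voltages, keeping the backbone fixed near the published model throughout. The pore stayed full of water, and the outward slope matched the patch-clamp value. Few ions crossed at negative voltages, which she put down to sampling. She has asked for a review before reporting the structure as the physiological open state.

An open pore in a cryo-EM model does not guarantee open routes into it. Ions may arrive mainly through fenestrations between extracellular subunits, and her restraints preserve any constriction there. That can cut inward current severalfold while the outward slope looks right. Relaxation can take over half a microsecond, so her equilibration could not have resolved this.

She should release the backbone gradually and run about four 1 µs replicates at zero voltage, retaining only weak agonist distance restraints. When domain RMSDs, pore hydration, and pore and entrance radii have levelled off, she should pick at least two representative, still-open frames without knowing their currents.

Each backbone is then restrained to its own frame at 5 kcal/mol/Å². She needs at least three 150 ns runs at each of 0, ±100 and ±250 mV, with her original model as the control. Both slopes and their ratio should be compared with experiment.

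The improvement may be partial, and outward conductance may overshoot. The remedy has had little testing, but her present match at one polarity cannot support the claim.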